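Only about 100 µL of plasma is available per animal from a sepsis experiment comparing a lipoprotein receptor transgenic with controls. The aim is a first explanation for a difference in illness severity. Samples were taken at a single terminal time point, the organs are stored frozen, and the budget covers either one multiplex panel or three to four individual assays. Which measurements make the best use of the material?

I would run four individual assays. A cytokine multiplex will mostly confirm that the sicker mice are more inflamed, whereas these can separate explanations:

- Corticosterone needs about 5 to 10 µL. Mouse adrenals rely on lipoprotein cholesterol, so a receptor such as liver SR-BI can deplete them even when they barely express the transgene. A value below septic controls in a sicker animal suggests an inadequate stress response, even if it exceeds resting levels.
- HDL cholesterol needs about 20 µL, ideally with a kit that also gives total cholesterol. It shows how the transgene changed the lipoprotein pool available to neutralize bacterial lipids.
- IL-6 needs about 5 to 10 µL and gives you a good single index of inflammation. Try 1:20 and 1:200 first, because septic values vary enormously.
- Urea needs about 5 µL and reflects kidney injury or poor perfusion. Substitute ALT if the transgene is expressed mainly in liver.

Those volumes should allow duplicates with small-volume kits and leave a reserve. Thaw once on ice, aliquot, note hemolysis, and test dilutions on pooled plasma before running both genotypes on the same plate.

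Let the organs cover the rest if you have qPCR reagents. Measure Tnf, Il1b, Il10 and Cxcl1 in liver and lung, and confirm receptor expression, which sepsis can suppress. For a live infection, liver or spleen 16S qPCR with extraction blanks gives a rough bacterial burden, since culture after freezing is unreliable. I would skip plasma endotoxin because lipoproteins interfere with its detection.

Low HDL and corticosterone with high IL-6 would point toward adrenal cholesterol supply, which you can check with Oil Red O if you saved adrenals. A modest HDL drop does not rule out empty stores. More bacterial DNA suggests poor clearance. Higher IL-6 with similar burden and adequate corticosterone favors an exaggerated inflammatory response. The multiplex becomes the better purchase if lipids and adrenal function under stress are already characterized in this line.

Plot each result against severity score within genotype, and analyze any early euthanasias separately. One terminal sample cannot separate cause from consequence, but a difference between equally sick animals is your best lead.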